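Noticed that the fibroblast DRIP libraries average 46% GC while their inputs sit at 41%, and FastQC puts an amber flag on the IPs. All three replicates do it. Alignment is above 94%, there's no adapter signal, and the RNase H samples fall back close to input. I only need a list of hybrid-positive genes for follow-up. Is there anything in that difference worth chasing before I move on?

No, that difference is what a working DRIP should give you. R-loops favour GC-rich, GC-skewed transcribed regions, so the IP should sit above the input, and 41% is the human genome average. FastQC raises its flag when the GC distribution departs from a fitted normal curve, which enriched libraries often do. The RNase H result is the best reassurance, because a general PCR or library bias would have shifted those samples too.

Go ahead and call peaks for each replicate against its input. MACS2 in broad mode with the default broad cutoff of 0.1 is a reasonable start, using paired-end mode if that applies. Remove blacklisted regions, keep peaks found in at least two of the three replicates, and require a clear drop with RNase H, say twofold or more. Then intersect them with gene bodies extended by 1 to 2 kb at each end to catch promoter and terminator signal. Mark peaks spanning more than one gene as ambiguous, since standard DRIP can't tell you which gene is responsible.

For follow-up, rank by enrichment over input rather than peak count, which favours long genes, and prioritise genes that are expressed in your fibroblasts and positive in all three replicates. If you fragmented with restriction enzymes, make sure your validation qPCR amplicons don't span a cut site.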